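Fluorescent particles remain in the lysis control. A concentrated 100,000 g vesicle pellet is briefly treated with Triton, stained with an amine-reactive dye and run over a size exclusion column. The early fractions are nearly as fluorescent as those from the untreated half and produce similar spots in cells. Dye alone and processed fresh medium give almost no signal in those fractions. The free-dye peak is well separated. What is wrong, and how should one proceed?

Brief Triton treatment before labeling is not a reliable blank, because the dye labels any protein and the column selects only by size. Protein aggregates can sediment at 100,000 g, survive Triton and elute early alongside vesicles. Lysis may also be incomplete, since a dense, clumped pellet may get too little detergent, or lysed material may itself aggregate. Any of these could dominate. The blanks argue against dye aggregates and medium components, but neither contains what the cells released.

To distinguish them, thoroughly resuspend an aliquot, dilute it ten- to twentyfold in PBS and treat with a final 1% Triton X-100 for 30 minutes at room temperature, vortexing occasionally. Run a matched mock treatment and the original condition alongside, then label and separate on clean columns. If early fluorescence collapses, lysis was incomplete and the diluted treatment becomes the control. It may persist, so compare the early fractions by particle counting and electron microscopy, and blot for a luminal marker such as TSG101 or syntenin. Surviving bilayers indicate incomplete lysis, while fluorescence without bilayers or marker suggests aggregates. If the marker also stays, try 0.5% SDS on an aliquot for column analysis only. This disrupts resistant membranes but also dissolves many aggregates, so it cannot prove the signal is vesicular.

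If aggregates look responsible, purify before labeling. Clear the medium at 2,000 g and 10,000 g, concentrate by ultrafiltration and use size exclusion, avoiding the hard pellet that promotes clumping. Large aggregates can still coelute, so the stronger option is bottom-loaded iodixanol flotation, where vesicles rise to about 1.08 to 1.15 g/mL and most protein stays lower. Label the marker-positive fractions in amine-free buffer and repeat the control, dosing equal eluate volumes from equal starting amounts and checking cell viability for detergent carryover. Include a dilution series of untreated material to confirm that the assay would detect a loss. Calculate residual signal as 100 × (treated − dye-only) / (untreated − dye-only) across independent preparations.

A high residual does not disprove vesicle uptake, but until the signal is largely detergent sensitive, report the spots as cell-associated labeled material. If it never becomes so, switch to a genetic label such as CD63-GFP or a palmitoylated fluorescent protein in the producer cells.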